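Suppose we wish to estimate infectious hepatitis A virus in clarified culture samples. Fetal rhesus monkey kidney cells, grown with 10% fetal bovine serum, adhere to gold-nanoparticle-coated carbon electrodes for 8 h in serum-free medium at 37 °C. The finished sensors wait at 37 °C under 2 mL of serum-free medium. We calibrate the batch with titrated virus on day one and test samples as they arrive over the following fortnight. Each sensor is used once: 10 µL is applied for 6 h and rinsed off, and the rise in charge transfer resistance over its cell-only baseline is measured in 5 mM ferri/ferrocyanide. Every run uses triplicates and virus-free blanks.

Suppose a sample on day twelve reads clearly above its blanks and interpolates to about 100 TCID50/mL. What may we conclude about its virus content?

The obvious reading is that the sample contains about 100 TCID50/mL. That requires a day-twelve sensor to respond like the day-one sensors used for calibration.

Could the cells have changed enough to matter? A few hours without serum would be tolerable, but these serum-grown cells have spent twelve days without it at 37 °C, with no feeding described. Many will probably have deteriorated or detached. Fewer healthy cells would bind less virus, making the old curve under-report, although newly exposed electrode could also adsorb sample proteins and add signal. Baseline subtraction corrects the starting resistance and blanks reveal background drift, but neither measures sensitivity to virus. Triplicates all share the same ageing. Moreover, if the response follows the logarithm of titre, a modest loss of signal can mean a tenfold error.

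We therefore cannot report 100 TCID50/mL. The sample is a presumptive positive whose titre is unknown and may be considerably higher. We should retest it on fresh sensors, with titrated standards and uninfected culture fluid in the same run.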